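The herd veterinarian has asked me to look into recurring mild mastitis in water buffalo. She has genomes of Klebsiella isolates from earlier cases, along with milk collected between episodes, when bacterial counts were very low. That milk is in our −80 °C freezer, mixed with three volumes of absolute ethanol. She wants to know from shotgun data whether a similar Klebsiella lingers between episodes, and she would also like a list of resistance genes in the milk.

My main obstacle is buffalo DNA. If I extract everything, nearly all the reads will be host, leaving too few to compare strains. Selective host lysis addresses that, and I should not discard it on the theory that ethanol-damaged bacteria will lose everything to the nuclease. It can still raise a scarce target's share tenfold or more. Its use after ethanol is supported for only one other species and one kit, however, so Klebsiella needs a pilot.

For the depleted arm, I'll thaw and mix 4 mL, spin at 16,000 × g, take off every trace of supernatant, and resuspend in 200 µL of PBS. HostZERO depletion comes next, and only afterward the bead beating, for 3 minutes at 50 Hz in a precooled mill. I expect little purified DNA, so anything under 2 ng/µL enters TruSeq Nano as a fixed 50 µL. Kraken2 will find candidate reads, and BLAST will check them.

Beside that arm I'll run undepleted halves, unspiked negative milk, milk spiked before preservation, and blanks for each kit. I'll commit if depletion lifts Klebsiella reads per million and puts them clearly above background. The blanks also tell me whether extra Pseudomonadaceae or Corynebacteriaceae came from the reagents.

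For the strain question, I'll map to her isolates and some unrelated references and look for the fewest SNPs per covered base. Brucella takes around 4,000 reads to reach a strain or close relative, but I must recalibrate by subsampling reads from a known Klebsiella isolate. Dividing that requirement by the pilot's reads per million gives my depth in millions.

The resistance list needs an undepleted portion of every sample. Depletion can reduce resistance genes, possibly by removing extracellular DNA, and can reduce Staphylococcaceae too. I won't call either absent on the strength of a depleted library.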